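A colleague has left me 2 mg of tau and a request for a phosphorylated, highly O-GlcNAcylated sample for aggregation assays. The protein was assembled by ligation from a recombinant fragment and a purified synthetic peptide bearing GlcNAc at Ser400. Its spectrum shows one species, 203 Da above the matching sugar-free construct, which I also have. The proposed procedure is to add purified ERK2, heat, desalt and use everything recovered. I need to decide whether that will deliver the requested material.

My first thought is whether anything needs enriching before I add phosphate. With tau glycosylated by O-GlcNAc transferase, it would, because that reaction is incomplete and C8 no longer sorts the molecules by sugar content once they are phosphorylated. I would have to fractionate and recycle beforehand.

But this batch got its sugar from a purified glycopeptide, and the single mass agrees with full occupancy. I have no poorly glycosylated population to remove. An extra column run would only cost protein, so I will follow the proposal.

I will incubate the tau at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C, treating the sugar-free construct identically. Purified kinase needs no O-GlcNAcase inhibitor. Afterward I will heat both tubes, spin out the precipitate, desalt and lyophilize.

For each construct, I will subtract its own starting mass and divide by 80 Da. I expect similar phosphate counts, and once I have confirmed them, the entire glycosylated batch can go to the assays.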